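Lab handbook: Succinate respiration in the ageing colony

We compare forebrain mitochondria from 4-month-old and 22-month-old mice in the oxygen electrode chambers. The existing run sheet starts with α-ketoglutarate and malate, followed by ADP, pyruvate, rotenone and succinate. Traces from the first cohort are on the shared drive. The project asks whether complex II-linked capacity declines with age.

1. Replace the starting substrates with 10 mM glutamate and 2 mM malate. This matters most, because earlier substrates affect succinate respiration despite rotenone. α-Ketoglutarate can cut the rate by two-fifths or more and conceal an age effect. It probably favours formation of oxaloacetate, a complex II inhibitor that glutamate removes.
2. Add 2 mM ADP and 10 mM pyruvate to obtain the complex I-linked rate.
3. Add about 1.5 µM rotenone, then 10 mM succinate, and read the plateau. Titrate to confirm that the doses suffice.
4. Add atractyloside for the non-phosphorylating rate. Compare absolute rates, since control ratios can stay constant when both rates fall.
5. Run α-ketoglutarate separately on each preparation, because evidence for the size of its effect is limited. Suppression is 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). It may vary with age, so never apply a fixed correction.
6. Confirm with glutamate runs in which succinate precedes rotenone, to check that the result survives a change of protocol.

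Label the first cohort's rates with their substrates, and note that inhibition may have masked a difference.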